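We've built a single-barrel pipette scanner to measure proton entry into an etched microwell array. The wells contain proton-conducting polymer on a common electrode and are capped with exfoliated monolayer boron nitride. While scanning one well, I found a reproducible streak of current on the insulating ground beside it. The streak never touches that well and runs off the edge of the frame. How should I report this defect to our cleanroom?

First find where the streak goes. It may follow a wrinkle to a neighbouring well, letting protons cross the monolayer and travel underneath it over sound insulator, probably in trapped water. This route is only sparsely documented, so check it directly.

Image the finished device by atomic force microscopy, including the surrounding wells, then widen your current scan and overlay the two. If the streak follows a ridge into any well, report probable channel transport and exclude it from your background. If it has no such connection, investigate leakage or damage.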